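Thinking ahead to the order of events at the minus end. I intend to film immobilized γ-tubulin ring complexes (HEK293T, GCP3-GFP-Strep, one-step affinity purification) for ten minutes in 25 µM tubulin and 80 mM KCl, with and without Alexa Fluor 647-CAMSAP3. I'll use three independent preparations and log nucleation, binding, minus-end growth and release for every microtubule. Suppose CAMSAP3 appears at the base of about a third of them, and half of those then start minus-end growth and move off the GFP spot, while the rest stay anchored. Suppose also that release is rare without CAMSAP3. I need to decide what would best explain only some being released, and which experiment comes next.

Let's follow a complex from the lysate. The tag collects anything containing GCP3, so partial rings can reach the coverslip. Could they simply let go? Our count leaves behind everything that fails to nucleate, which favours fuller rings, and the same preparations rarely release without CAMSAP3. Poor capping alone therefore cannot explain release by a sixth of the microtubules. Partial rings might be more susceptible to CAMSAP3, but they would need to supply much of the nucleation despite being poorer templates.

Next we have binding, minus-end growth and departure. Growth away from a persisting GFP spot shows true separation, rather than a complex coming off the glass. Finally, the movie ends, and anything released afterwards gets scored as anchored. That could matter considerably: with a mean wait of roughly seven minutes and five minutes left to watch, identical complexes would give about half release.

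Our best working explanation is that CAMSAP3 binding precedes a slower, chance step in which minus-end growth displaces the ring. We need not invoke two kinds of complex yet. Next, we should film for about thirty minutes at several CAMSAP3 concentrations, timing release from binding and recording initial CAMSAP3 and GFP brightness. Continuing release would support a kinetic explanation, whereas a plateau would indicate a resistant subset. If release favours dim GFP spots, we should repeat with gradient-purified rings.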